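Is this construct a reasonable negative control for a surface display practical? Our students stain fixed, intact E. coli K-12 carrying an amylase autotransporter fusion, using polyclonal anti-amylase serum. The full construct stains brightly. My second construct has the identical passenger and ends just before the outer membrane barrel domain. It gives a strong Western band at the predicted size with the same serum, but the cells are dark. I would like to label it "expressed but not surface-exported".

That label is fine. Dark cells can mislead when a substitution within the passenger may have changed its fold, hiding the serum's epitopes even though export continues. Your passenger is unchanged, and your construct lacks the barrel needed to carry it across the outer membrane. Failed export is therefore the straightforward reading, and extra protease or tag experiments are unnecessary. Have the students stain both constructs in the same strain, image them at the same exposure, and use the Western to show that both proteins are made.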